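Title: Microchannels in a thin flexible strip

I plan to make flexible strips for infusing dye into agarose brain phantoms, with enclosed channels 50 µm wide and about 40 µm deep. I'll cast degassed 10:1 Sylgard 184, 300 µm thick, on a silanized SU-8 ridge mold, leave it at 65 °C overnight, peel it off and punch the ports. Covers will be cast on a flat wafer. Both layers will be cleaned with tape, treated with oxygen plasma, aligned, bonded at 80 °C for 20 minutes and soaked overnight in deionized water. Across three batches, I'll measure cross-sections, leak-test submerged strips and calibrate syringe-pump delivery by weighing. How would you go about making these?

Most of this recipe comes from PDMS slabs several millimeters thick, so I want to see what changes at 300 µm. My first thought is roof collapse or bulging, but the channel is nearly square, and its roof is about 260 µm thick over a 50 µm span. It should hold its shape. I roughly estimate a pressure drop of 1 to 2 kPa per centimeter at 1 µL/min, well below what a good plasma bond tolerates at ordinary strip lengths.

A thin sheet can also stretch or tear during peeling. However, the overnight cure and silanized mold favor clean release, a plain cover needs little registration, and the cross-sections will reveal lasting distortion. Water escapes more readily through thin PDMS, but that should matter little once the strip is soaked and surrounded by agarose. Hydrophobic dyes can partition into the walls, though the charged dyes normally used in phantoms mostly stay in solution.

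The ports are harder to dismiss. A punched hole normally seals because several millimeters of elastomer grip a slightly oversized pin or tube. Here the grip would be only about 0.3 mm long, probably less than the tube's diameter. A small sideways tug could open the seal or tear the rim, and pushing the tube deeper could block it against the cover or pry the layers apart. The submerged test would catch an outright leak, but a connection could pass while lying still and then weep when the strip is bent or inserted into the gel.

I would make the strips as described, with one addition. I would plasma-bond a small PDMS block, roughly 4 mm thick, over each tubing connection and punch through block and channel layer together before attaching the cover. The blocks would stay outside the phantom, leaving the working length flexible. I am fairly confident that unsupported ports are the main risk and that the remaining steps will work.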